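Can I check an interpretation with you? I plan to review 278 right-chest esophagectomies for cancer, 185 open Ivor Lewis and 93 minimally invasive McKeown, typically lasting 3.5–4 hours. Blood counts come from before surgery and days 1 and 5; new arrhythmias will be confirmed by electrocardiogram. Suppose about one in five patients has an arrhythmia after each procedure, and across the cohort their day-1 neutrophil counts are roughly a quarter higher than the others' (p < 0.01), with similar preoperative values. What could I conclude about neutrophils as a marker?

The obvious reading is that a stronger early neutrophil response marks patients who have postoperative arrhythmias. With roughly 55 affected patients, similar starting counts and p < 0.01, you would have reasonable evidence for that association, and it fits the familiar link between surgical inflammation and atrial fibrillation.

What could undo it is the pooling of two different operations. Open Ivor Lewis surgery might provoke more neutrophilia than a minimally invasive McKeown, and if it also produced more arrhythmias, the count could simply be a label for the operation. That explanation requires the arrhythmia rates to differ, however, and yours are about one in five after each. You would have roughly 37 open and 19 minimally invasive cases among the affected patients, the same two-to-one mix as among the unaffected. Even a large difference in neutrophil counts between procedures would then add scatter without creating the 25% gap.

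So the straightforward reading holds: higher day-1 neutrophil counts are associated with postoperative arrhythmia in this cohort, and the procedure mix does not explain it. Report the difference with its confidence interval and an odds ratio adjusted for procedure and the usual risk factors, such as age. To describe its predictive value, use arrhythmias beginning after the day-1 sample and give a ROC curve. You could fairly call the count a candidate early marker, without claiming that neutrophils cause the arrhythmia.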